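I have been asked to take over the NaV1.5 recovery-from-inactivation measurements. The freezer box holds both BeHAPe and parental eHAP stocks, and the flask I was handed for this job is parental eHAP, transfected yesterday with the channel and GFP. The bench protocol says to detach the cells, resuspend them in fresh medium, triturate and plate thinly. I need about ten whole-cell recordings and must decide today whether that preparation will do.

Seeing BeHAPe in the box makes me pause, because that derivative needs special care. Its membrane blebs after fresh medium or pipetting shear, sometimes so badly that no gigaohm seal forms. For those cells I would need conditioned medium started over a week ago, a 10 µm mesh to replace most of the pipetting, and a limit of about half an hour in the bath.

My flask, though, contains the parental line, which does not show that blebbing. The defect probably comes from an off-target mutation picked up when the derivative was made, so being closely related is no reason to expect it here. Waiting for medium to condition would cost me this transfection and solve nothing.

I will follow the bench protocol. I will detach the cells, take them up in fresh medium, triturate just until they separate, and plate them thinly. Once they have attached, I will pick isolated green cells, check seal and access resistance as usual, and run the paired-pulse recovery protocol.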